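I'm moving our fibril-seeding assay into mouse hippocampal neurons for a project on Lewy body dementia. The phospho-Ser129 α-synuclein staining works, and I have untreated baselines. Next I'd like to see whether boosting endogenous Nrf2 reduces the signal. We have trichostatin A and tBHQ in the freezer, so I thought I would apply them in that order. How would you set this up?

Order CDDO-TFEA too. In de-repressed cortical neurons it lowers α-synuclein, while tBHQ can fail despite inducing Nrf2 targets, possibly through its own oxidative stress. Hippocampal cells may differ, so test both.

Expose astrocytes and pure neurons separately for 8 hours to 5, 50 and 250 nM CDDO-TFEA or 1, 10 and 50 µM tBHQ. Wherever astrocyte Srxn1 shows matching Nrf2 activation, compare the neuronal stress marker Jun. After trichostatin A, use only an effective dose that keeps Jun flat and neurons alive at 24–48 hours.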